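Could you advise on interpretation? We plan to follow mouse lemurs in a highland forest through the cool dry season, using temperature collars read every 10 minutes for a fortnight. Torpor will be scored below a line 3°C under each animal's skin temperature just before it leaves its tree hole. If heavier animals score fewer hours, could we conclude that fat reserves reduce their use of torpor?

Not from those scores alone, because each animal supplies its own standard. When a standard declines, performance against it can improve with no real gain. In a virus-free influenza assay, extra polymerase can raise a reporter gene's relative score while lowering its output, because the reference reading drops as well.

Your standard is the departure temperature. If heavy lemurs use more torpor and leave with colder skin, their line will be lower, and they could appear to use less. You would have the relationship backwards.

That is only a suspicion for lemurs, so plot departure temperature against mass and look for warm plateaus before exits. In bats at cool sites, cold skin can persist for days and at emergence, making the departure reading liable to mask torpor just as the mode is. A workable, though unvalidated, replacement is each individual's 80th percentile across the whole record, minus 3°C. Rescore that way, and confirm that every percentile lies among properly warm readings. Where one doesn't, treat the hours as a lower bound, and see whether daily minimum temperatures support your trend.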